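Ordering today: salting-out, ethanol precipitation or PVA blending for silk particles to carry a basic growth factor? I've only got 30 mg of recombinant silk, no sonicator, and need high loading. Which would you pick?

I'd pick salting-out with potassium phosphate, then load the growth factor onto the washed particles. It works at milligram scale with just a pipette, and loading afterwards spares the factor from solvent and concentrated salt. Check your silk's charge first, because high loading of a basic protein depends mostly on the silk being negative at the loading pH.

For a first run, I'd do this:

- Dissolve about 5 mg of silk in 6 M guanidinium thiocyanate, dialyse against 10 mM Tris, pH 8, and spin out any aggregates.
- Adjust to 1 to 2 mg/ml and rapidly mix 1 mg portions with ten volumes of 2 M potassium phosphate, pH 8. Lower silk concentration and faster mixing give smaller particles.
- Leave for two hours at room temperature, spin at about 10,000 g for 10 minutes, and wash three times with water. Keep the pellets wet so that they redisperse by pipetting.
- Load in 10 mM buffer near pH 7, since salt weakens binding. Try 1, 5 and 10 µg of factor per 100 µg of particles, rotating for a few hours at 4 °C.
- Measure unbound factor by ELISA alongside a particle-free tube, because losses to plastic look like loading. Then check release in physiological salt and activity on cells.

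Ethanol precipitation is my fallback if your silk gives poor yields in phosphate, again loading after washing. PVA blending is more useful with plentiful silkworm fibroin, but it adds film drying and PVA removal, and size control usually relies on sonication. If your silk is neutral or positive and binds little, try adding the factor before salting out to trap it, then confirm that it's still active.

Today, order monobasic and dibasic potassium phosphate, guanidinium thiocyanate, Tris, small 3.5 kDa dialysis units, low-binding tubes and the ELISA. Add some lysozyme as a cheap basic protein for rehearsing the loading.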